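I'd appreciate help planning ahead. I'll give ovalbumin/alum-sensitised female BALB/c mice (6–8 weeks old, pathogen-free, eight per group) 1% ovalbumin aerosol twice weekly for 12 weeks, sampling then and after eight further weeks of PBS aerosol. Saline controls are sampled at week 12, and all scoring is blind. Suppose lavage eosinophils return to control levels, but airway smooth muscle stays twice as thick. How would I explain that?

Your recovery mice will differ from the controls by eight weeks of age and extra PBS exposure, and those effects won't cancel. However, you are comparing adults of roughly five and seven months. Growth over that interval is modest, and neither it nor saline aerosol should come close to doubling airway muscle. A week-20 saline group would refine the estimate but is unlikely to change your conclusion.

Airway size and constriction could also affect apparent thickness. With consistent inflation fixation and muscle area normalised to basement membrane length in similarly sized airways, a twofold artefact is unlikely.

I would explain the result as persistent remodelling after the eosinophilic inflammation has resolved. Eosinophils are short-lived and depend on continued recruitment and survival signals, including eotaxins and IL-5, which fall when allergen is withdrawn. Smooth muscle added through proliferation or cell enlargement, together with its surrounding matrix, turns over far more slowly. Provided eosinophils were still raised at week 12, you can say that the thickening lasts at least eight weeks after challenge and does not require continuing lavage eosinophilia. That would not establish that it is permanent, or that eosinophils played no part in causing it.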